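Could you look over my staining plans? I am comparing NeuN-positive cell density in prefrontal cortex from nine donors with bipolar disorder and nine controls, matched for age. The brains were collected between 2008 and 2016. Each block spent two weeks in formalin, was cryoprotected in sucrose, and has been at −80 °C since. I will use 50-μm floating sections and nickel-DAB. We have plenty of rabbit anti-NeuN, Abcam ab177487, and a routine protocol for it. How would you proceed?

Go ahead with ab177487 and your routine protocol.

I would hesitate if these blocks had sat in formalin for years. That antibody can lose nearly all staining by about five years, and mouse ab104224 would then be the better starting point. Unequal fixation can also distort intensity comparisons. Your blocks, however, all left formalin after two weeks. Years in the freezer add no fixation time, so you have no reason to switch antibodies and no difference in duration to adjust for.

1. Run your usual pilot, including a section without primary. Experience with antibodies varies among laboratories, so confirm that you see nuclei and some cytoplasm throughout the gray matter.
2. Stain cases and controls together, using your established retrieval, dilution and anti-rabbit secondary.
3. Give every section the same development time and imaging settings.
4. Count with the diagnoses hidden, calculate one density per donor, and compare the groups as planned.

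If a difference emerges, you can read it in the ordinary way, as a difference in NeuN-positive cell density.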